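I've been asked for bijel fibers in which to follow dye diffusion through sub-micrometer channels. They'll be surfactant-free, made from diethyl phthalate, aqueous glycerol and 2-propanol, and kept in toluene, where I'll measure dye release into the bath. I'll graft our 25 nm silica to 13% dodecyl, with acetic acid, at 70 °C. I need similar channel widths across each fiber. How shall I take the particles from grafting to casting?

Anyone measuring diffusion would worry about micelles ferrying the dye, but there's no surfactant here to form them.

I should think harder about the stretch between reaction and use. It's tempting to regard that as mere cleaning. But particles can bring the charge state of their final wash into a different solvent, and then an unrecorded detail of cleaning decides what they assemble into.

If I simply washed three times, the catalyst would leave me around pH 3, with pores near 10 µm. Between pH 3 and 5, pore size also varies steeply along the radius. I might see a fine outer layer, assume narrow channels everywhere, and fit my diffusion data to the wrong geometry.

My instinct says that less charge means quicker adsorption and finer domains. In this system the more ionized particles actually give domains some ten times finer, while contact angles change little. No one knows why, so I'll keep to the established range of pH 7–8, set in water before any 2-propanol goes in.

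After three water washes, I'll add 0.1 M NaOH dropwise to a measured pH of 8, which suits 13% grafting, and never let it approach 10. Two rounds of centrifuging and redispersing in 2-propanol will give a 30–40 wt% stock, from which I'll make a near-critical precursor with 16 wt% particles. Fibers in toluene scatter too much light for confocal imaging, so before any dye run I'll move a spare piece into hexane containing 5 vol% pentanol and saturated with cetyltrimethylammonium bromide, and check from center to edge for a coarse core or larger water cavities.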